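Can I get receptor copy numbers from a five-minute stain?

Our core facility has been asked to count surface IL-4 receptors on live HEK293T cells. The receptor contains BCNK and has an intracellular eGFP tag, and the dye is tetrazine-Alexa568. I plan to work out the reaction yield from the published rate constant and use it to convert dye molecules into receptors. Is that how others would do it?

Measure the yield on your cells and divide by that. Solution rate constants miss what happens at the IL-4 receptor site characterized with this dye and cell line: after 1-2 fast minutes, the rate falls more than tenfold. Five minutes leaves you near one fifth labeled. Heating barely helps, and stronger dye offers shrinking gains while stressing cells. Not every lab sees the same behavior, so run your own 2, 5 and 30 minute series.

Use 1.6 µM dye on ice with pre-chilled cells, and omit BCNK for a blank. Get per-molecule brightness for eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy at your imaging settings. For 15-40 cells, divide each membrane count rate by its brightness. Then yield = dye count ÷ (eGFP count ÷ 0.8). Check that a saturating, fully labeled 1:1 ligand scores 100% on receptor without BCNK.

The values are repeatable, though they haven't been directly benchmarked against calculated ones. If yours is near 100%, you need little correction. Otherwise, lock the protocol and apply your measured yield.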